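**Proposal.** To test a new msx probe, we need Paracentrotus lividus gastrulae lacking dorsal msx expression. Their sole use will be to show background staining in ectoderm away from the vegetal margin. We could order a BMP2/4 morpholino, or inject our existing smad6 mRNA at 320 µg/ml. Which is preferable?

**Review.** A strong dose of an inhibitor can spill onto related targets, as probably happens when high doses of a CDK4 drug stop cells at an unexpected stage of division. Smad6 has such a limit. Below about 180 µg/ml it selectively blocks BMP and expands onecut/hnf6 dorsally, but above about 220 it also suppresses Nodal targets and spreads that marker throughout the ectoderm.

This misleads only when the answer depends on which pathway was blocked. You simply need msx absent. Nodal induces BMP2/4, so losing either signal removes dorsal msx, and the extra effect can't spoil your negative control. Use the mRNA you have at 320 µg/ml, and stain injected embryos beside uninjected siblings for the same length of time.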